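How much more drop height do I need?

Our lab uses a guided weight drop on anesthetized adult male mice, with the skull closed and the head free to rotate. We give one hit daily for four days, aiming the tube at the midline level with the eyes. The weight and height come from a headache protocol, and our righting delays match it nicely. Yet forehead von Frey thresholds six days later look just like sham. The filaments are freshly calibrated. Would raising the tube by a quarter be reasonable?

Leave the height alone until you have checked where the weight lands. Eye level is forward of bregma, and in repeated closed-head injury a few millimeters can separate clear allodynia from almost none. Hits over bregma can sensitize the face, while equal hits about 5 mm forward can leave it near sham, even though they land closer to the skin you test.

Your righting times show that the mice lost consciousness. That can happen at either site without establishing trigeminal sensitization, so a higher drop might just add injury.

1. Look up the exact contact point in your source protocol. Its results are only a good forecast if your site matches.
2. On a cadaver of the same size, locate bregma and relate it to the eyes and ears. Use those landmarks to set a repeatable starting position that still allows rotation.
3. Ink the striking face and check the mark after each drop.
4. Randomize a pilot to sham, your present site and bregma, using the same weight, height and schedule. Bregma is your intended positive control.
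5. Test thresholds blind on day six. Fit threshold = sham mean + site effect, and report bregma minus present site with its confidence interval. Finding one site significant and the other not does not show that they differ.
6. Support the result with grimace scores around day five and trigeminal ganglion Egr1 around day seven. Brain Gfap, Aif1 and Cd68 are insufficient, because glial expression can rise without allodynia.
7. Size the main study for the site you adopt. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per group.

The evidence for this site dependence is thin and comes from CHIMERA in males, so the pilot is also your test of whether it holds for weight drop. No sharp boundary or mechanism is established, and your current mice could still have spontaneous pain or changes on other days.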